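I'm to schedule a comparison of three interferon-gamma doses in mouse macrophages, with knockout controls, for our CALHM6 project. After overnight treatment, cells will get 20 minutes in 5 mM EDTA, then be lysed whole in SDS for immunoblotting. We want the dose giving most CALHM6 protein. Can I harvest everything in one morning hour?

Induction, chelation and a blot, with nothing to show where the protein sits: that gives me pause. A molecule can be plentiful yet idle because it hasn't been delivered. That's probably why brief calcium removal draws no detectable ATP through CALHM6, although it works for CALHM1. Measuring release would take three hours in normal calcium with poly(I:C), LPS and 1 mM ARL 67156.

But location misleads only when the readout depends on it, and mine is total protein. Much of the CALHM6 may well be internal, and SDS will extract it along with any at the surface. The ranking of doses can't be affected. I'll book the hour, harvest all doses together, load equal protein and blot as usual.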